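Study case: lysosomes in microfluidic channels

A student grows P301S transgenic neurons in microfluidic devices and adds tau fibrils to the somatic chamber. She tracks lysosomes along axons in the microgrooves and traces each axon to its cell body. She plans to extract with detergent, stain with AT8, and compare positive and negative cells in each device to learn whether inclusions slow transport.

**Which comparison must she add?** She must compare inclusion-negative neighbours with unseeded P301S neurons. Extraction can hide seed-induced staining, and impaired controls shrink the measured deficit.

**How should she classify cells?** If unextracted AT8 separates seeded from unseeded pilot cultures, she should skip extraction and score diffuse or punctate early pathology separately. If both stain strongly, she should score only inclusions, using MC1, pFTAA or extraction.

**Why run a pilot?** Evidence is thin and labs' findings conflict, so she must verify staining and function in her own devices.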